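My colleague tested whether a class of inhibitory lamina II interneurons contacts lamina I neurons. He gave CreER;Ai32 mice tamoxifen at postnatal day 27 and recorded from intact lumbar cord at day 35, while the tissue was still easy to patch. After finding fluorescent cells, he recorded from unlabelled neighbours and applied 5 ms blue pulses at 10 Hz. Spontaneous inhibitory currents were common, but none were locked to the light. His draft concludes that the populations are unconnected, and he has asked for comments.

Only eight days separate the tamoxifen from the recording. Photocurrent from Ai32 keeps rising for weeks after recombination, so these interneurons may never have fired. Their fluorescence shows that the protein is present without showing that there is enough of it.

At this stage, expect something like 20 pA. The resulting depolarization is approximately I × R × (1 − exp(−t/τ)). With a 5 ms pulse, an assumed input resistance of 1 GΩ and a time constant of 30 ms, that is about 3 mV, usually far short of threshold. By three weeks, the current may be around seven times larger. These expectations rest on one driver under fairly dim light, so he should establish his own.

I recommend withholding the conclusion and repeating the work as follows.

1. Move tamoxifen to postnatal day 14. This matters most, because it allows three weeks of expression while preserving the recording age.
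2. Clamp labelled cells at −70 mV and measure the peak current during a 500 ms light step. Plot this against time since injection, choose an adequate wait and keep it constant across groups.
3. Let labelled cells sit at rest, and determine spike success and jitter at 0.1, 2 and 10 Hz under the mapping light. His 10 Hz rate cannot be assumed to work. Even with constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, whereas calretinin and parvalbumin cells in differently illuminated slices can follow 10 Hz. Whether cell type, light or preparation is responsible is unknown.
4. Return to lamina I with ten 5 ms pulses at 0.1 Hz, provided the interneurons follow them.
5. Judge directness by short, steady latency, supported by tetrodotoxin plus 4-aminopyridine. Failure during fast trains should not disqualify an input.

Silence in lamina I becomes informative once he has seen the interneurons spike.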